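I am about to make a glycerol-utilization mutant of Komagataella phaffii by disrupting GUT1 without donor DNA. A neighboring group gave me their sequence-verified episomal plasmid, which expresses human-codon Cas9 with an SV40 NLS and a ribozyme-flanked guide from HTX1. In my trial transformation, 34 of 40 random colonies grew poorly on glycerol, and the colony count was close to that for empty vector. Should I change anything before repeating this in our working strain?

Keep the plasmid as it is. The SV40 nuclear localization signal becomes a concern in K. phaffii when the nuclease is MAD7, which usually edits poorly with it and needs a suitable pairing of signal and coding sequence, such as Set7 with a validated human-optimized gene. Your nuclease is Cas9, for which human codons and SV40 are an established, effective combination. Your trial agrees with that, and the normal colony yield gives no hint of toxicity.

Transform the working strain and patch about ten random colonies onto glucose and glycerol, with the parent as a control. The chance of at least one mutant among n colonies is 1 − (1 − p)^n. With your estimated edited fraction of p = 0.85, ten is ample, and it remains so if the new strain edits only half as well.

Streak a few poor glycerol growers to single colonies and sequence the cut site to identify a frameshift. Then grow them without selection, confirm loss of the plasmid marker, and freeze two independent clones.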